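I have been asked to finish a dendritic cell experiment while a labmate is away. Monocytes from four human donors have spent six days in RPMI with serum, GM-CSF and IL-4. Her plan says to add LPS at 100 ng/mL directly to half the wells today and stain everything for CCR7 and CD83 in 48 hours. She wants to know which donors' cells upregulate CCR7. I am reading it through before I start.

The stimulus is LPS, and that settles my only question about the old medium. There will still be IL-4 in those wells. If she were maturing with TNF-α alone, I would wash the cells thoroughly and replate them with just GM-CSF and TNF-α, since even a little leftover IL-4 holds CCR7 down under that stimulus. With LPS, IL-4 has little or no effect on CCR7, which is the measurement she cares about. Extra spins would cost cells without improving her answer.

So I will follow the plan as written. I will add LPS to the designated wells, give the others the same volume of diluent, and return the plates to the incubator. At 48 hours I will collect both floating and attached cells and stain for CCR7 and CD83 with a viability dye. A fluorescence-minus-one tube will set the CCR7 gate. For each donor, I will report the positive fraction and median intensity among live cells against that donor's unstimulated wells.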